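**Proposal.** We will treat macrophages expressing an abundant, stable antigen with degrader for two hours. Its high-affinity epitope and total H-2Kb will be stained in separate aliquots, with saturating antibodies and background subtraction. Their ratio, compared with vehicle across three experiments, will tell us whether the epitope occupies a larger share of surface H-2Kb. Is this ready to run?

**Review.** The denominator here may change with treatment, which often spoils a ratio. In viral entry screens, for instance, dividing by a control envelope inflates scores in cells that resist that control. Likewise, degrading a plentiful antigen can raise total H-2Kb, probably by supplying scarce peptides, so the ratio understates the gain in complexes per cell.

That error arises only when the ratio is taken to represent an amount per cell. You are asking about a share. If the total grows, the enlarged total is exactly what belongs underneath: should complexes and total both double, the share really is unchanged.

Run it as written. Divide the background-corrected specific signal by the corrected total, compare degrader with vehicle within each experiment, and report the fold change in the epitope's share.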